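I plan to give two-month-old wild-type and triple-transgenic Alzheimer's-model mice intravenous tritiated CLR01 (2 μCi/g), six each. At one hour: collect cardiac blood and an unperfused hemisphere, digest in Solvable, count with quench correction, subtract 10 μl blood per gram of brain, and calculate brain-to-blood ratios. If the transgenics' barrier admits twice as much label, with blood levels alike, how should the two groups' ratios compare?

An unperfused hemisphere contains label in both tissue and vessels. The corrected ratio therefore equals true tissue uptake plus any difference between the actual residual blood volume and the assumed 10 μl/g. This deserves attention because CLR01 is charged and likely enters brain only modestly.

The assumed volume is reasonable for brain collected after cardiac bleeding, which drains part of the vascular pool. Two-month-old transgenics also precede substantial amyloid vascular pathology, so the groups should retain similar volumes. With blood levels alike, a shared error would change the size of the difference without creating or reversing it. As a rough illustration, true uptakes equivalent to 20 and 40 μl/g, with 5 μl/g of blood left unsubtracted, would read as 25 and 45, or 1.8-fold. Reducing the contrast to 1.5-fold would require an error as large as wild-type uptake itself. That becomes a concern if uncorrected ratios barely exceed 0.01 ml/g, which the counts would reveal, but an hour of accumulation while blood levels fall works against it.

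The transgenics' corrected brain-to-blood ratio should therefore be about twice the wild-type ratio, perhaps slightly less if some blood remains unsubtracted. This comparison describes entry of tritium label, which need not all be intact CLR01.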